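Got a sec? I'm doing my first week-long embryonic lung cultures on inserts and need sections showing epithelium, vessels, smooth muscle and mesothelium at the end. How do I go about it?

I'd fix them on the membrane and cut serial paraffin sections. Assuming mouse, grow E12.5 lungs at the air-liquid interface in DMEM/F12 with antibiotics and 5 to 10% serum, changing the medium every two days. Handle them by the trachea, because the mesothelium peels easily.

On day seven, cut out the membrane with the lung attached and fix in 4% PFA for one to two hours at room temperature. Wash, set in 2% agarose or HistoGel, and process on a short cycle. A little eosin in the alcohol helps you find them in the wax. Cut at 5 µm, perpendicular to the membrane to see both surfaces, or parallel for more of the airway tree.

After 20 minutes of hot citrate retrieval at pH 6, apply primaries overnight at 4°C. Pair E-cadherin for epithelium with alpha smooth muscle actin on one slide, and endomucin for vessels (KDR can be unreliable in explants) with WT1 for mesothelium on the next, using different host species within each pair. If you prefer CD31, cryosections are often easier: sink the lungs in 30% sucrose, embed in OCT and cut at 10 µm.

Vessels may be patchy after a week, and neither WT1 nor ALDH1A2 can be relied on to outline the mesothelium, even in healthy explants. To check in your medium, fix a few lungs at days zero and three, and stain an E14.5 lung alongside to rule out failed staining. If untreated explants lack a consistent rim, record mesothelium as not assessable, since the cells may still be there. To show it, use an earlier day that keeps the rim, uncultured lung or a validated lineage label.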